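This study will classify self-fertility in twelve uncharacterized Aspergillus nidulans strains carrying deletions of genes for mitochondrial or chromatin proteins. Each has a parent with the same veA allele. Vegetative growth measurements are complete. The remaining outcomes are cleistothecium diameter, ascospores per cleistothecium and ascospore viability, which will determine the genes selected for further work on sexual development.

No strain will be classed as sterile until compared on taped, ordinary unsealed and deep unsealed plates (40–45 mL per 9 cm dish). The first two leave hmbB deletants nearly barren despite healthy controls, whereas the third permits some normal-sized cleistothecia. Other mutants may prefer sealing, so conditions will be analysed separately. Perimeter bodies will be scored apart from interior ones, because large hmbB cleistothecia form at the edge. Yield and viability will be reported separately at two, four and six weeks, since spores can accumulate late while losing viability.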